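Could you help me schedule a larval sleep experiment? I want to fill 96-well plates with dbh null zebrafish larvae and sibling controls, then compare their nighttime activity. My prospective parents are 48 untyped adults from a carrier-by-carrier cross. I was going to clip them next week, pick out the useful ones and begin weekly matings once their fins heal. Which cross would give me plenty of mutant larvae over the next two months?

Cross homozygous females to heterozygous males, which gives half mutants and half heterozygous controls. However, you can expect only about six such females if the sexes are balanced, and next week's clipping could cost you them. Ordinary tricaine at 0.16 mg/ml is often fatal to adult nulls. They survive 0.08 mg/ml, so use that for all 48, starting with fish one.

Add 5 ml of buffered 4 mg/ml stock to 245 ml of system water. Take them individually, clipping when balance and the tail pinch response are gone but breathing is steady. Be patient and add no extra stock. If one won't go under, let it recover and consult your vet. Return each to fresh water immediately, flush the gills if needed, and watch it resume swimming. Check again that evening and the next morning.

This dose comes from one lab's practice, so record recoveries and genotype any losses.

Nulls also sometimes die during or shortly after mating. Hold some females in reserve, minimize netting, inspect them after spawning, and propagate your stock through carriers.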